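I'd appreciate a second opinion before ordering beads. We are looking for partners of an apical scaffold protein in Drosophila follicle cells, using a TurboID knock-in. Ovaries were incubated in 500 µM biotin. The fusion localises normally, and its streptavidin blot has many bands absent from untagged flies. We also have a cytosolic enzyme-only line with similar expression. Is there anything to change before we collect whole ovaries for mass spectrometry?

You can go ahead with your present conditions. A substrate concentration of 500 µM is a concern in ovaries when the enzyme is a peroxidase such as HRP. Excess radicals can then reach the basement membrane, micrometres from an apical bait, and substrate or reaction time must be reduced until the biotin matches the bait. Your enzyme is TurboID, a biotin ligase that makes no radicals, so that reason for titrating does not apply.

Collect at least three independent batches each of the knock-in, the cytosolic control and untagged flies, keeping age and biotin exposure the same. Wash away free biotin, lyse under denaturing conditions, and load equal amounts of protein onto streptavidin beads. Wash stringently and process all samples together.

Use the untagged samples to identify bead binders and naturally biotinylated proteins. Then rank the remaining proteins by reproducible enrichment over the cytosolic line, which accounts for general labelling within the cell. Interpret the leading hits as candidate neighbours in the ordinary way, and follow them up with localisation or binding assays.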